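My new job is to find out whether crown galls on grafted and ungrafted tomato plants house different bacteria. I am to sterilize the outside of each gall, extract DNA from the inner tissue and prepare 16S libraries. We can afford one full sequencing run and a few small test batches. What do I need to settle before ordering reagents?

I need to stop tomato organelle genes from consuming the run. They co-amplify with bacterial 16S, making up over 90% of gall reads despite V5–V7 primers and size selection. Tomato-matched blocking oligos against both chloroplasts and mitochondria, capped with 3′ C3 spacers and added to the first PCR, lift the bacterial share roughly twentyfold. Most reads will still be plant.

Blocking might skew the profile slightly. Its benefit varies among laboratories, so I'll order both oligos and sequence a few extracts each way, committing the rest once I see enrichment with no taxa consistently missing.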